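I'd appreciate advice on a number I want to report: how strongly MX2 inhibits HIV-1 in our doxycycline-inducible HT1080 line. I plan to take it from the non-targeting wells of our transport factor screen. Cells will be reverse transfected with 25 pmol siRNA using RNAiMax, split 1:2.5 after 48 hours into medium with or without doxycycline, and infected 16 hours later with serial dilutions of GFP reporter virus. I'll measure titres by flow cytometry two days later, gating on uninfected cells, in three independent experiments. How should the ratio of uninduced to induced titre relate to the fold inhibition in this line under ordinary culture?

The one difference from ordinary culture worth weighing is that these cells have received lipid and siRNA, which could alter their susceptibility to infection. However, the induced and uninduced wells are split from the same transfected population, so any general change in susceptibility scales both titres and cancels in the ratio.

To shift the ratio, transfection would have to change MX2 induction or activity specifically, or provoke enough interferon to raise endogenous MX2 in the uninduced wells. Neither is likely on a meaningful scale. Standard short siRNA duplexes delivered with RNAiMax at routine doses are poor interferon inducers in a line like HT1080, and your MX2 is driven by doxycycline. Infection also comes 64 hours after transfection, following a split into fresh medium, by which time acute lipid stress should have largely passed. Sixteen hours is a reasonable induction period, and the dilution series lets you calculate titres where the GFP-positive fraction is proportional to virus input.

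Take the uninduced to induced ratio within each experiment, then report the geometric mean and spread of the three, noting that the cells received non-targeting siRNA. That ratio should match the fold inhibition under ordinary culture to within normal experimental variation, and you can report it as the strength of MX2 inhibition in this line.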